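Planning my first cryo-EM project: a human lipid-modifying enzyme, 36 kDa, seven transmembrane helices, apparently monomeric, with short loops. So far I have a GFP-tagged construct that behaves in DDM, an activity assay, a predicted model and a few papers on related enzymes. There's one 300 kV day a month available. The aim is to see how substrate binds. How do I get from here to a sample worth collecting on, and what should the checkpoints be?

At 36 kDa, your enzyme will almost certainly need a rigid marker for alignment, and GFP is too floppy. Start nanobody or Fab selection now, and meanwhile try five to ten BRIL fusions with continuous helical junctions, away from the active site, for use with anti-BRIL Fab. Even these can bend, so if a relative has a nanobody binding one short loop, also try grafting that over your equivalent loop, if dispensable, and enlarging the nanobody with NabFab. Transfer is uncertain for your fold, so test binding early.

First, screen by fluorescence SEC, comparing DDM with LMNG/CHS and GDN, and keep constructs with one peak and near-normal activity. Next, require a stable, active binder complex on SEC. Then trap substrate using an inactive mutant, a nonreactive analogue or an omitted cosubstrate, and confirm binding. Try nanodiscs if detergent competes with it.

Freeze at 3–8 mg/mL in detergent and screen for thin ice, ideally at 200 kV. Commit a full 300 kV day only when pilot 2D classes show transmembrane helices in several views.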